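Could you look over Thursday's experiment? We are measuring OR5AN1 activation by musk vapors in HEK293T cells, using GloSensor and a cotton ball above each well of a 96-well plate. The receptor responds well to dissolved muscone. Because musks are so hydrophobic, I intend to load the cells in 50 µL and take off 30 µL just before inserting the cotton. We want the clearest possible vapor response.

Skip the removal step and keep all wells at 50 µL. Taking off 30 µL shortens the diffusion path, yet it is likely to cut your peak about threefold. Hydrophobic odorants are no exception, perhaps because the penalty comes from stressed cells or lost reporter substrate. Match the control volumes carefully too, and keep the cotton above the liquid. The best volume is not firmly established and may be higher. To find yours, vary it by 10 µL at a time and compare peaks after subtracting equally filled, odorant-free wells.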